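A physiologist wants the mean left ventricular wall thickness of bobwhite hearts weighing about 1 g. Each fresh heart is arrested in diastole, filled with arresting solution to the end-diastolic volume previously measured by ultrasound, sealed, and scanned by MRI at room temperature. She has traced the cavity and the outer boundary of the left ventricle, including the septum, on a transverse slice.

Muscle volume is nearly constant, so wall thickness depends on filling. Physiological fills can rupture the right wall when hearts are frozen full of embedding medium, which calls for only half a predicted stroke volume. These hearts stay at room temperature, so the measured end-diastolic volume is appropriate.

Treat the traced boundaries as concentric circles. Since area equals πr², cavity area C gives an inner radius of √(C/π), and the total enclosed area T gives an outer radius of √(T/π). Mean thickness is approximately their difference, √(T/π) − √(C/π).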